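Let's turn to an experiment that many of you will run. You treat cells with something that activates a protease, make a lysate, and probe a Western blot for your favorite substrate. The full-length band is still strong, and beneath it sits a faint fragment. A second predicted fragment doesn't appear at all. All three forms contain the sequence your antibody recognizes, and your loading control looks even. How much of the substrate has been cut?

You can't tell yet, because you don't know how much signal each kind of molecule gives. Even after boiling in SDS, with the whole epitope present, one form may blot brightly and another barely at all. The evidence is qualitative and comes from one protein, so you have to find the direction and size of any bias yourself.

Do that by looking at the same fragments without an antibody. Digest purified substrate and run it twice, once for Coomassie and once for blotting, keeping both signals linear. Divide each stained band's intensity by its mass, calculated from sequence, to get approximate relative moles. Divide its blot signal by those moles, and you have its response factor. Check the factors by adding digest to already denatured lysate. Now divide each experimental band by its own factor, and only then take percentages.

And your missing fragment? Its absence counts only if you can see a meaningful amount of that very fragment when you add it to lysate. A bright neighboring band can't vouch for it.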